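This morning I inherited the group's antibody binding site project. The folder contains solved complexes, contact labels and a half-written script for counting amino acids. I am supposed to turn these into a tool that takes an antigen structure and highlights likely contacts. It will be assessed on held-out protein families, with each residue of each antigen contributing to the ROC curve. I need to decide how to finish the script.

The usual move is to count only exposed residues, but that would erase the surface-versus-core composition my assessment rewards. Could I add exposure back later? That would not repair all the damage, probably because a region's composition says things its geometry does not. So I will put every non-contact, buried or otherwise, into the background, calculate log(p_contact/p_background) per amino acid, and sum it over wide neighbourhoods with weights falling by distance. If the brief changes to exposed residues only, I must compare both backgrounds afresh on that task.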